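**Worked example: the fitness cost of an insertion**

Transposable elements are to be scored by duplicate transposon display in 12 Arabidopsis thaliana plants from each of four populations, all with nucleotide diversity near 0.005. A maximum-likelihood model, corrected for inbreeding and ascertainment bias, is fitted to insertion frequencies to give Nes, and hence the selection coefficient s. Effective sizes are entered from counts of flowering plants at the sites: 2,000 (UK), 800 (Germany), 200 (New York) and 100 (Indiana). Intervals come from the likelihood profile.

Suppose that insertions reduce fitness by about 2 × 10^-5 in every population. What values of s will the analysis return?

Insertion frequencies reveal only the product Nes, so s depends directly on the size entered. With a mutation rate of roughly 7 × 10^-9, diversity of 0.005 implies a long-term Ne of about 0.005/(4 × 7 × 10^-9), or 180,000. The flowering counts are far smaller than the ancestral population that shaped these frequencies.

The model should recover Nes near −3.6 everywhere, then divide it by those counts. The sign survives, but the likelihood intervals omit this error, so diversity-based sizes should be used instead.

As planned, s will come out at roughly −0.002 (UK), −0.005 (Germany), −0.02 (New York) and −0.04 (Indiana), about 90–1,800 times too large, with a spuriously higher cost in America.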